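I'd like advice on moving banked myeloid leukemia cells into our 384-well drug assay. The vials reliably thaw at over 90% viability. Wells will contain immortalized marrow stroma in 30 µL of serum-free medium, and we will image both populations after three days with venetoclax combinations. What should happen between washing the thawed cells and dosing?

Most people would fret about freezing damage, but your viability makes that a minor concern.

Look instead at the step where a settled culture receives a second cell type. A previously stable layer can come away then, taking with it the flat arrangement that image analysis requires. Leukemia cells in fresh serum-free medium can trigger this in stroma, by a mechanism nobody has established. The resulting clumps make counts erratic, and noise could pass for synergy.

Resuspend the washed cells in stromal-conditioned medium, which lowers that risk without any apparent effect on drug sensitivity. Prepare it by keeping screening medium for three days on rinsed stromal dishes, starting near 70% confluence. Centrifuge it and use it immediately, undiluted. Add 15 µL of suspension to your 30 µL. The one-third proportion comes from 1536-well plates and these volumes are untested, so titrate for continuous stroma and separable nuclei. Wait 24 hours, then inspect for holes and clumps before you dose.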